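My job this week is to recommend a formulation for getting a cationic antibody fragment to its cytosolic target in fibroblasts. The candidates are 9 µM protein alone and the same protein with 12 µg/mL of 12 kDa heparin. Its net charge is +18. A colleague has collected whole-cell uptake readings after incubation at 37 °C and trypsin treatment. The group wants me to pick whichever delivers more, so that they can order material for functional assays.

What catches my eye is that there are nine proteins for every heparin chain. Twelve µg/mL over 12 kDa is just 1 µM, giving a ratio R of nine. A chain with about 55 negative charges should hold around 55/18, or three, of these proteins. I'll use that as its capacity, n, until I can get calorimetry.

With the sites oversubscribed, long chains may clump the protein and lift uptake severalfold, probably by endocytosis of the clumps. That signal survives trypsin and includes endosomes. Picking the larger reading could commit us to a formulation that puts no more protein in the cytosol.

I can't assume a boost, though. Small amounts of heparin can inhibit too, and findings vary from lab to lab for unknown reasons. My first request is a pilot at 0, 4, 12, 36, 110 and 220 µg/mL in our actual medium, since serum may move the thresholds. That crosses R = n at 36 and passes n/3 at 108, where I'd expect competition. Replicate numbers can wait for the curve.

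Alongside it, I want dynamic light scattering of the bare protein and the 12 and 220 µg/mL mixtures. The cells must receive these unfiltered and unspun.

If any dose raises uptake, I'll swap in a heparin fragment of 20 sugars, expecting both clumps and gain to vanish. I'll also repeat the long-chain dose at 4 °C, where endocytosis stops and heparin should inhibit the remaining direct entry. That needs its own chilled protein-only control, because cold alone can roughly halve uptake.

Particles, reversal in the cold and no gain with short chains would together point to aggregate endocytosis, although the evidence for that mechanism is indirect. Heparan sulfate could still be required, which heparinases would test. Before we order anything, I'll ask for a readout specific to the cytosol.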